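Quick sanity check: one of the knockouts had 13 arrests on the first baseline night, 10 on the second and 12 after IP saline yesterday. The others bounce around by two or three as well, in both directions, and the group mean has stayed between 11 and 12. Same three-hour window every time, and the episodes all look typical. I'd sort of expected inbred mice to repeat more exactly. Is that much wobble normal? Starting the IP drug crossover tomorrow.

Yes, that's normal, and your baseline looks good. If arrests occurred at random at an average of 11 or 12 per session, you'd expect a standard deviation of about 3.4 from counting alone, so 13, 10 and 12 is comfortably within that. Inbreeding makes the underlying rates more alike, but it doesn't make a mouse have the same evening twice. With a steady group mean, typical episodes and no sign that saline suppresses them, go ahead tomorrow.

Keep the injection time, volume, handler and three-hour window as they've been. Randomize so that half get drug first and half vehicle first, leave a washout suited to the drug (at least five half-lives, and commonly two or three days for a short-acting one), and score blind. Compare each mouse's drug night with its vehicle night within the crossover, keeping these three nights as evidence of stability.

When the results come in, judge the effect from the paired differences across the group, since a change of two or three in any one mouse is ordinary noise. Log time awake as well as arrests, so you can tell a specific drop in cataplexy from the mice simply sleeping more.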